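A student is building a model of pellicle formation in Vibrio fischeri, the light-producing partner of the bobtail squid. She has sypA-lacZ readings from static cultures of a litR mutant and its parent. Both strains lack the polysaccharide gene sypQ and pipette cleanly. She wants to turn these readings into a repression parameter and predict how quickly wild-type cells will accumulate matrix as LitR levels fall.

The parameter must come from strains that make matrix. A shared deletion cancels only if it does not interact with the regulator mutation, and losing sypQ can make almost no repression look twofold. Put the same single-copy reporter into wild type and the litR mutant with syp intact. Grow both under pellicle conditions, disperse thoroughly, and divide mutant activity by wild-type activity, with a confidence interval. If the ratio is near one, model no substantial repression. Run the sypQ pair alongside only to test for interaction, since evidence beyond this promoter is thin.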